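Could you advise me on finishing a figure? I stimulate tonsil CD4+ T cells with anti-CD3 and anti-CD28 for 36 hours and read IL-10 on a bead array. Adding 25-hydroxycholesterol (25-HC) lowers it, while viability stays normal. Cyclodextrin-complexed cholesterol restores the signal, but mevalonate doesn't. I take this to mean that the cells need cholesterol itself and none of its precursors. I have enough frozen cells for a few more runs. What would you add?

Spend your first run finding out whether 25-HC still represses its targets when cholesterol is present. Soluble cholesterol can revive SREBP-2 target expression, in which case your rescued cells may be making precursors again. The mevalonate failure doesn't settle this, since 25-HC also turns down enzymes beyond mevalonate.

Give each donor's cells vehicle, 25-HC, cholesterol or both, and quantify LDLR, HMGCS1, FDFT1 and DHCR7 transcripts. Plot 2^−(target Ct − reference Ct), as a fraction of that donor's vehicle, beside IL-10.

If IL-10 returns while the genes stay down, you probably have a bypass. If everything returns, say that cholesterol opposed 25-HC and that IL-10 followed pathway expression. You couldn't tell replenishment from renewed synthesis or neutralisation of the oxysterol.

Next, try atorvastatin doses around 5 µM, with and without 250 µM mevalonate, as independent evidence that the pathway matters. Probe the branches by seeing whether prenyltransferase inhibitors copy the statin, or whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol overcomes it. Finally, assay cellular cholesterol before your legend calls the cells depleted.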